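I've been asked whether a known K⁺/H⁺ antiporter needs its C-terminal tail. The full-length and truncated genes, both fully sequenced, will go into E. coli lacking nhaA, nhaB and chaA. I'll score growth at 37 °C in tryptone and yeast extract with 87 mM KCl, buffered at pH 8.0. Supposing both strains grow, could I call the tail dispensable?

The obvious worry is a stray mutation that makes up for the truncation, but sequencing covers that for both genes.

What bothers me more is that I'm damaging one component and recording only an end result. If anything else can deliver that result, the damage will look harmless. Silencing one neuron type in a nematode can leave odour learning intact even though the neuron contributes, probably because other neurons cover for it.

So can these cells grow without my antiporter? In this medium they can. With 87 mM KCl, even the empty-vector strain grows at pH 8.0, probably because the host's remaining transporters protect it when potassium is plentiful. A completely dead truncation would give a turbid tube, and I would dismiss a tail that might be essential.

I need a medium in which growth depends on the plasmid. Going to pH 8.5 would stop the host, but it can also stop cells with a working antiporter. Instead I'll leave out the KCl and stay at pH 8.0, using 10 g tryptone, 5 g yeast extract and 23.8 g HEPES per litre, titrated with Tris base. I'll add empty-vector and Na⁺(Li⁺)-only antiporter controls and read OD600 at 24 hours. I'll interpret the truncation only if everything grows at pH 7.0, while at pH 8.0 the full-length strain grows and both negatives fail.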